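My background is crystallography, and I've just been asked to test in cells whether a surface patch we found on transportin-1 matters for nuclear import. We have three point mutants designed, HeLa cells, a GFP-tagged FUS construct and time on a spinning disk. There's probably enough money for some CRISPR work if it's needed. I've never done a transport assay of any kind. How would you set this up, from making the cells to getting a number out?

I'd deplete endogenous transportin-1, rescue with each mutant, and measure the nuclear to cytoplasmic ratio of GFP-FUS.

Make stable HeLa lines with doxycycline-inducible, siRNA-resistant, mCherry-tagged transportin-1. Include wild type, empty vector and your three mutants, titrating to near endogenous levels by western. Knock down TNPO1 and its redundant paralogue TNPO2 with 10 to 20 nM siRNA for 72 hours, inducing rescue for the last 48. Transfect a little GFP-FUS a day before imaging, since overexpressed FUS aggregates.

Image live at 37 °C with Hoechst. In CellProfiler, divide background-subtracted mean nuclear GFP by that in a surrounding cytoplasmic ring. Measure about 100 cells of similar brightness per condition in three independent experiments, and do statistics on the experiment means.

Pilot the controls first. Knockdown should lower the ratio and wild type should restore it. FUS P525L and the inhibitor M9M show what failed import looks like.

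Transportin is reused, so spare capacity might hide a defect. If mutants look normal, retest at the lowest expression where wild type still rescues, adjusting doxycycline to match protein levels. Also check the mCherry signal for mutant stuck in the nucleus or at its rim, which can suggest poor recycling.

Steady-state ratios can also hide slower import, so if they still look normal, measure initial rates in digitonin-permeabilised cells with purified transportin, fluorescent cargo, Ran and an energy mix. That also suits your protein skills, as does checking folding and binding to FUS and RanGTP. Save CRISPR for knocking in your best mutant.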